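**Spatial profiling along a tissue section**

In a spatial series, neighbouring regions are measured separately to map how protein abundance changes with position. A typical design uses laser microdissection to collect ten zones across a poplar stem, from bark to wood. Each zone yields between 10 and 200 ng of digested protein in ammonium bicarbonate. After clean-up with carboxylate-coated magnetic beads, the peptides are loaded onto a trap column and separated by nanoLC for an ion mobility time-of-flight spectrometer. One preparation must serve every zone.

Supplement every digest with the same concentration of mixed-length polyethylene glycol (PEG), between 0.01 and 0.1%, ahead of the bead clean-up, which is called SP2. Without a carrier, nanogram samples lose peptides, most likely by sticking to surfaces. With PEG, signal can exceed even that of digest which was never cleaned, and hydrophobic, late-eluting species gain most.

SDS seems the more natural choice, since PEG is usually kept away from mass spectrometers. However, the smaller the sample, the less SDS it tolerates. A 250 ng digest withstands 5%, yet a 10 ng digest can forfeit around three quarters of its identifications at 1%. Across a spatial series, that difference could masquerade as biology.

The steps for 0.1% PEG are as follows.

1. Dissolve equal amounts of PEG 200, 400, 600, 3000, 4000 and 8000 in water to a combined 2%.
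2. Deliver 0.75 µL of this into 14.25 µL of each digest.
3. Give every zone 6 µL of washed beads (50 µg/µL, evenly split between hydrophilic and hydrophobic), whatever its yield.
4. Raise acetonitrile to 95% with 399 µL and pipette to mix. Leave for 5 minutes, capture the beads for 2 minutes and aspirate.
5. Resuspend in 500 µL of acetonitrile, remove it and repeat.
6. Recover the peptides in two 54 µL portions of 2% acetonitrile. Centrifuge them together for 10 minutes at 20,000 × g.
7. Reduce the supernatant's volume and acidify it, with 0.001% PEG 20,000 present in the injection vial.

The evidence is narrow, so verify the dose locally. Process pooled clean digest in triplicate with 0, 0.01 and 0.1% PEG, using unprocessed aliquots as the reference. Inspect peak widths and log2 intensity ratios along the gradient, and select the least PEG that achieves the full improvement. Going up to 1% can reduce identifications. Retain the trap, because some PEG survives and the benefit without one is unproven. Long-term effects on instruments are also unknown.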